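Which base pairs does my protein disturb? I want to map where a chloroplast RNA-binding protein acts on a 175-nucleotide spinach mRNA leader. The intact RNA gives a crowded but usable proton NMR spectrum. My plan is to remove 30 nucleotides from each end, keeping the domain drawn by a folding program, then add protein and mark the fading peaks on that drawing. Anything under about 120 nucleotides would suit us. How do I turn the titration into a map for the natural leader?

Best answer: First establish that the free fragment pairs as it does within the leader. In mouse AS-Uchl1 inverted SINE B2 RNA without magnesium, taking 30 nucleotides off each end disrupts native core pairing. Further 3′ trimming restores it, and one more deletion introduces non-native signals. Predictions also get one of its hairpins wrong. If your leader behaves similarly, you could map binding onto pairs that the natural RNA lacks.

1. Record 1D imino proton spectra, which report base pairing, for leader and fragment. Use your titration buffer at matched temperature and concentration.

2. Overlay them. Keep the fragment if the domain's peaks remain and none are new. Assign missing peaks by 2D imino NOESY, which links neighbouring pairs, to distinguish deleted pairs from disrupted ones.

3. If they disagree, test for dimers by dilution or a native gel. Annealing is also worth a try, although it leaves the SINE B2 spectra unchanged.

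4. If the mismatch persists, compare cuts of 10, 20, 30 and 40 nucleotides per end, counting any residues added in transcription. Continue past failures, moving each end separately, both inward and outward. Scan between neighbours that differ.

5. Confirm a small enough match by overlaying its NOESY on the leader's.

6. Titrate in protein, correct intensities for dilution and overall broadening, and mark selective changes on the assigned pairs. These show affected pairs, which include both contact sites and indirect changes.

The original poster replies: "If my first fragment fails, is moving the ends bound to rescue it?"

No. It works for that mouse RNA, but your domain might need distant sequence, and this search isn't known to outperform design from a model. Start with your predicted fragment and search only if it fails. If nothing short matches, titrate the shortest longer construct that does.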